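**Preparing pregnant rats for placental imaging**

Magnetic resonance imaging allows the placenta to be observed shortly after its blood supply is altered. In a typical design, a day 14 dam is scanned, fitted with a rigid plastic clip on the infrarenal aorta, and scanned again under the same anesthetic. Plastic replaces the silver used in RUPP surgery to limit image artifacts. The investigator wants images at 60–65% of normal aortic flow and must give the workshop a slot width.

Specify slots of 0.38, 0.43 and 0.48 mm, and test 0.43 mm first. Copying the traditional 0.20–0.23 mm opening would initially leave only around 15% of flow or less, despite its reputation for preserving 60%.

Because these dimensions derive from older work and clip construction matters, verify them outside the scanner. Place a transit-time probe on the aorta beyond the clip in pilot animals, and divide flow after placement by flow before it. Aim for 0.60–0.65. A lower ratio calls for a slightly wider slot, and a higher ratio for a slightly narrower one.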